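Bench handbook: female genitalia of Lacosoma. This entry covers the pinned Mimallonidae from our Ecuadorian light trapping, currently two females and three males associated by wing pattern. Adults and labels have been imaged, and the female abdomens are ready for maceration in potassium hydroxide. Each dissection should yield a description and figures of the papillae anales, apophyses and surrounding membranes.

1. Photograph any thick, easily shed setae at the males' valve bases, in membranous pockets or in storage fluid. Females may carry similar setae, apparently acquired during mating.
2. Ease each macerated female abdomen into clean water, using separate tools and dishes for each sex to prevent contamination.
3. **Before brushing, flushing or extending, inspect the retracted terminalia and take submerged dorsal and ventral focus stacks of publishable quality.** Pouches beside the papillae anales can lose most of their setae through extension alone, so later photographs may mislead.
4. Record each pouch's position and fullness, using the animal's left and right, because uneven filling mimics asymmetry.
5. Extend slowly with rearward brush strokes. Save expelled material in microvials labeled by side, since apparent debris may be evidence.
6. Repeat both views to reveal losses. Their frequency is unknown, and these precautions are untested.
7. Compare the setae with those of both sexes, and check for sockets, which suggest growth in place.
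8. Finally, clean, stain lightly and photograph, sparing sacs on the apophyses. Store everything in glycerol, and publish both states if they differ.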